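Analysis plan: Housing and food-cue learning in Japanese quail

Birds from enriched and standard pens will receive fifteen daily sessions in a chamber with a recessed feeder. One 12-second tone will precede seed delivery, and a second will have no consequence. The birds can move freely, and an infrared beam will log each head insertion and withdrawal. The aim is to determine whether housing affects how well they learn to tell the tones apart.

Animals with the same training can reveal an expectation of food by lingering, checking often or approaching quickly. Feeder time alone could therefore understate learning in some birds.

Each trial will yield an insertion count, percentage occupancy and 12 seconds minus first-insertion latency. Inactive trials will score zero throughout. Birds already inside at onset will be assigned a latency of zero.

For each bird separately, we will pool tones and sessions, z-score the three variables, and extract the first principal component without using tone labels. Scores will be oriented toward approach and averaged by tone and session. A mixed ANOVA will test housing × tone and housing × tone × session.

All three raw variables will receive the same analysis and be reported. Housing effects on discrimination that appear only in those variables will be treated as possible differences in response style. No bird will be classed as a nonlearner unless all measures agree.

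Support for this approach comes from rodents in one laboratory, and its false-positive rate is unknown. We will therefore inspect every bird's loadings and confirm that its component follows its most informative raw variable.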